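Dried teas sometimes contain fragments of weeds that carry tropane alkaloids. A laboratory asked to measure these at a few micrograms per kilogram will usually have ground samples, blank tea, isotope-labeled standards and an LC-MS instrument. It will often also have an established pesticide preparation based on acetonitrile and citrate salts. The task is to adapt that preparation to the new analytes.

An analyst who wets the tea out of habit may report excellent corrected recovery while missing low-level contamination. Hydration markedly shrinks the peaks, and internal standards conceal this by shrinking too. The probable reason is that the alkaloids are almost wholly charged at citrate pH and remain in the discarded water.

Begin, therefore, without water. Shake 2.5 g of powder, with its internal standards, in 20 mL of acetonitrile for about 30 minutes. Only then add about 1.6 g of citrate QuEChERS salts, vortex and centrifuge. Clean the extract with primary secondary amine sorbent and magnesium sulfate, and concentrate it for injection.

Adopt hydration only if it performs better in your own tea at the same acetonitrile volume. Judge this by absolute recovery, the raw area of a blank spiked before extraction divided by that of one spiked afterward. Support for dry extraction is limited and rests on spikes, with validation in green tea alone, so also check naturally contaminated material against an acidified aqueous methanol extraction.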